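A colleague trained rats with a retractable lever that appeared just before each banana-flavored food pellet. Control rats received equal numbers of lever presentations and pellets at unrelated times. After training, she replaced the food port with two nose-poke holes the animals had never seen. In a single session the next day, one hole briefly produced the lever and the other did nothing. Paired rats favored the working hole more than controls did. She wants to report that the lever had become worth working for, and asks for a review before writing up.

Her single session is a suitable test, and she can proceed with the usual analysis.

One session becomes risky when the cue predicted ethanol. Conditioned reinforcement can then be missed at first, appearing only in some later sessions and perhaps only in sign-trackers, the rats that engage the lever during training. Such experiments call for about four daily tests. Exploration of new holes is an unproven explanation for that delay, and brief habituation does not guarantee an effect on the first day.

Her lever predicted food pellets. Food cues commonly support a new response in one session, with no habituation described, and she has no early null to explain. She should finish as follows.

1. Confirm from the records that the active side was balanced across groups, that no pellets were delivered during testing, and that inactive pokes had no consequence.
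2. Confirm that both groups had the same schedule and time limit. One suitable arrangement presents the lever for 2.5 seconds after each of the first three active pokes, then on a variable-ratio 2 schedule. It runs for 30 minutes from the first active poke, or ends at 60 minutes without one.
3. Subtract inactive from active pokes for each rat. Subtract the unpaired mean of that score from the paired mean, and give a confidence interval.
4. Test the group-by-hole interaction, treating hole as a repeated measure, and correct any planned follow-up comparisons for multiple testing.
5. Report contacts with the earned lever separately, since they show attraction without establishing reinforcement.

If the interaction supports a greater preference in paired rats, she can report conditioned reinforcement without adding sessions. Timing does vary between laboratories, and the evidence for the ethanol delay comes from only one. Should she move to ethanol, she should check the time course in her own chambers.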